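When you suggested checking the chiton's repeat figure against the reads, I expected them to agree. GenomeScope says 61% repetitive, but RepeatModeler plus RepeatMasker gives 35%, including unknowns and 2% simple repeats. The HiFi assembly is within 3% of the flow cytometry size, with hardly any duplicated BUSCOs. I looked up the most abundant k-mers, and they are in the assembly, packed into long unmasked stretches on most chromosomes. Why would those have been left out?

Those stretches are almost certainly satellite arrays that never made it into your library. RepeatModeler is designed for interspersed repeats and often misses or filters out long tandem arrays. RepeatMasker's simple repeat search covers only short units, so satellites with longer monomers can escape both steps, and your 2% may be a small part of the tandem content. Your assembly size and k-mer locations indicate that the sequence is assembled and just needs annotating.

Extract a few stretches and make self dot plots, using ModDotPlot for large regions. Tandem arrays give closely spaced parallel diagonals or solid blocks. Then hardmask the interspersed repeats in a copy of the assembly, so they aren't counted again. Run Tandem Repeats Finder (TRF) on each scaffold of that copy with the usual parameters, 2 7 7 80 10 50 2000, adding -d -h and raising -l to around 10 for megabase arrays. If it stalls, split the regions into smaller pieces. TRASH or TideCluster are good alternatives, and SRF can recover long repeat units directly from HiFi k-mers.

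Cluster the resulting monomers and add a consensus for each family to your library, with headers such as >sat1#Satellite. Use dimers, or more copies for short units, so that matches can span monomer boundaries. Rerun RepeatMasker and merge its intervals with the tandem annotations before totalling, so nothing is counted twice. Report the added tandem bases as their own row. Before gene prediction, softmask the original assembly with the merged intervals using bedtools maskfasta -soft, checking that the added mask largely spares transcript-supported coding exons.

If the dot plots show no periodicity, search the stretches against the assembly and build consensuses from the shared segments, since a missed interspersed family is the next candidate. Check any units several kilobases long for rRNA or histone genes before calling them satellites.

Don't expect the total to land exactly on 61%. GenomeScope estimates repetition from exact k-mer copy numbers, whereas RepeatMasker measures similarity to a library, so the figures are only roughly comparable. Missed arrays could account for much of the 26 point gap, but tandem content varies widely between genomes. Adding up the unmasked stretches now will quickly show how much they can explain.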